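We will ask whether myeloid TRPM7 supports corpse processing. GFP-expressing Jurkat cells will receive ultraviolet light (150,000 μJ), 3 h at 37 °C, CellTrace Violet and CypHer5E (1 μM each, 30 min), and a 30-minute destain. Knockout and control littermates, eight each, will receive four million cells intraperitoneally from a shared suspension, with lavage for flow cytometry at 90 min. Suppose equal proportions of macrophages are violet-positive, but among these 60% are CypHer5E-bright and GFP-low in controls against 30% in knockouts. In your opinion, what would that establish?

My first thought is that dying Jurkat cells can leak GFP and acidify somewhat on their own. But both genotypes receive the same suspension for the same time, and mild cytoplasmic acidification should brighten CypHer5E much less than a phagolysosome does. I can't see that shared background producing 60% against 30%.

Next I wonder about violet positivity, which includes corpses attached to the surface. Equal percentages show comparable capture, but slower internalization could contribute. To explain everything, about half the macrophages that would otherwise score as acidified would have to hold their corpses outside through 90 minutes, lavage and staining. Peritoneal macrophages do tether corpses well, so I'd want imaging or a surface Jurkat stain before claiming identical engulfment. Either way, captured corpses would be progressing less efficiently.

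Finally, acid quenches GFP before proteases destroy it, so I read the two signals as agreeing about acidity without independently proving digestion.

I'd conclude that myeloid TRPM7 supports the progression of captured corpses into acidic compartments, with its loss halving the fraction of corpse-associated macrophages reaching that stage at 90 minutes. Impaired phagosome maturation or acidification is the likeliest explanation. This supports a role in early corpse processing, although one time point cannot distinguish a delay from a lasting defect.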